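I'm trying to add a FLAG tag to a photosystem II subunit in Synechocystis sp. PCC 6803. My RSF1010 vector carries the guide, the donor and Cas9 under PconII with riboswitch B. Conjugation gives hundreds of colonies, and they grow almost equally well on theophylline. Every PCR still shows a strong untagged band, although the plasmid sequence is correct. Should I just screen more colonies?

Replace PconII with Ptrc plus its 5′ UTR and the constant region, keeping riboswitch B and untagged Cas9. Your healthy plates most likely reflect insufficient cutting. A quiet promoter protects cells during conjugation, but converting around twenty chromosome copies requires substantial Cas9 on induction, so more screening is a poor bet. Ptrc supplies the output while B holds down leak. Avoid C, which is leaky as well as weak.

Recover exconjugants without theophylline. Adjust three fresh ones separately to OD730 0.2 and plate fivefold dilutions with and without 0.25 mM inducer. You should now see heavy killing compared with a control that makes no Cas9. At 10–14 days, look for green survivors lacking the untagged band, and restreak mixed ones on theophylline. If killing stays slight, suspect the guide or escape mutations.

The evidence against PconII is limited, so run your old vector alongside. While recloning, add PnrsB driving LVA-tagged MazF, which lets you recover plasmid-free tagged strains on nickel.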